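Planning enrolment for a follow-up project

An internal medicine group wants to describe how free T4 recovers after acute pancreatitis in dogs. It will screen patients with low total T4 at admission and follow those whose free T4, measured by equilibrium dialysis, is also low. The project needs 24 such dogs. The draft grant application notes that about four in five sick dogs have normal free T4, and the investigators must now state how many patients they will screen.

The expected number to screen is N = 24/(1 − p), where p is the proportion with normal free T4 among dogs whose total T4 is low. Inserting 0.8 gives 120, but that value describes all sick dogs and is raised by those with normal total T4.

For the subgroup, allow p to run from about 0.4 to 0.97, which puts N between 40 and 800. The sparse evidence is inconsistent, nobody has isolated why, and changing measurement conditions can greatly alter the answer for the same sera. Feasibility therefore depends on a local check.

Request the testing laboratory's results for comparably ill euthyroid dogs with low total T4, obtained with its current kit and reference interval. If it holds only pooled results, approximate p = 1 − f/t, where f and t are the fractions with low free and low total T4. Run a pilot, and keep to one laboratory and one thaw.

Finally, fund repeat testing of recovered dogs two to four weeks after discharge. Admission values alone cannot show which, if any, are hypothyroid.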